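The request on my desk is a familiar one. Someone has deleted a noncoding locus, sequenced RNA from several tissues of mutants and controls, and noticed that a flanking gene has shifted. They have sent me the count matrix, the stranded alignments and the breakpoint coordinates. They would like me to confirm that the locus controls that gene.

What else went missing with that DNA? It may have held termination signals on either strand, and any promoter left behind could now send RNA into a neighbor, whichever way that neighbor faces. The matrix would hide this, so the alignments come first.

I need a tissue where the locus is active, and four tracks of uniquely mapped coverage, one per strand per genotype, spanning both flanking genes at a scale that shows faint transcription. I should take starts and ends from the wild-type reads, because annotation can miss upstream starts and short antisense RNAs. CpG islands may hint at promoters. Anything that retains its start and loses its end gets followed through the mutant until it reaches background.

If it reaches the gene, I will verify continuity with long reads and check that it tracks the promoter's activity across tissues. I could then claim only an effect of the allele. If well-covered tracks show no extension, I can move on to separating the RNA, the act of transcription and the DNA as causes.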